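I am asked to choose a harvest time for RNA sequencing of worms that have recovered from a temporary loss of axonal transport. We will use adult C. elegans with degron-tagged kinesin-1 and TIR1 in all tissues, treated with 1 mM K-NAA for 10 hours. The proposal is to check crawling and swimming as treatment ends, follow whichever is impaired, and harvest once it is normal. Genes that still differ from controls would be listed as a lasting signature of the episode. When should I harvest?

The gene list depends on these worms really having recovered, and the proposed check cannot tell me that. After this pulse, adults can crawl slowly but swim normally at removal, then crawl normally and swim badly a day later. Following crawling alone, I could harvest impaired animals that are still short of kinesin-1, because removing auxin does not restore destroyed protein.

So I need a pilot. I will blot the motor and score both behaviours at removal and after 24 and 48 hours on auxin-free plates. Each time needs age-matched untreated worms of the same strain and pulsed TIR1-only worms. If those decline too, I must address ageing, leaky degradation or auxin toxicity first.

If the protein stays low, expression differences could simply reflect continued partial depletion. I would then try a shorter pulse, checking that it still produces a defect. If swimming stays poor after the protein returns, I would suspect lasting damage. I will label a sample recovered, and harvest it for this purpose, only when the blot and both behaviours support that label.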